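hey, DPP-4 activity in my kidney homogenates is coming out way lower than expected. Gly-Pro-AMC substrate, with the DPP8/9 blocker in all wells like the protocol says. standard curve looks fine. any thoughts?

My first suspect is the DPP8/9 blocker, so check its name and final concentration. Val-boroPro (talabostat) also potently inhibits DPP-4, and even selective compounds can cross over in excess.

Run one homogenate with no inhibitor, blocker alone, and 1 µM sitagliptin alone, matching the solvent. DPP-4 dominates this activity in kidney, so sitagliptin should remove most of the signal. If the blocker does too, drop it and report the sitagliptin-sensitive rate, or switch to about 1 µM 1G244.

If activity is low even without the blocker, check these in order:

1. You may be discarding the enzyme, which is membrane-bound. Compare pellet and supernatant, and extract with 1% Triton X-100 before spinning.
2. Your lysis cocktail may contain AEBSF or PMSF, which can inhibit DPP-4. Prepare some homogenate without them.
3. You may have too much homogenate, which exhausts substrate and quenches fluorescence. Read 1:10, 1:100 and 1:1,000 dilutions kinetically, and spike AMC into a sample to check recovery.
4. The substrate or conditions may be off, which an AMC curve won't reveal. Try fresh 100 µM substrate at pH 8 and 37 °C, with recombinant DPP-4 or serum as a positive control.

Sample the same region of each kidney too, since DPP-4 is concentrated in the proximal tubules.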